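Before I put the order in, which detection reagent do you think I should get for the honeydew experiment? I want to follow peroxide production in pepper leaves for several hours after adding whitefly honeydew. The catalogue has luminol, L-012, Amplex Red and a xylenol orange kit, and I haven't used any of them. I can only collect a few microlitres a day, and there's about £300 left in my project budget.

I'd get L-012, plus horseradish peroxidase, provided you have access to a plate reader that measures luminescence. It works like luminol but is much brighter, so you have a better chance of seeing a response to diluted honeydew. The smallest packs should fit your budget, but check prices and leave enough for white 96-well plates and some flg22 as a positive control.

For a first run:

- Float 4 mm leaf discs overnight in water, one per well, so that the wound response subsides.
- Replace the water with 100 µl containing about 20 µM L-012, 10 to 20 µg/ml peroxidase and your treatment.
- Try honeydew at 1:100 and 1:1,000. Six discs at each dilution will use under 7 µl altogether.
- Include water, 100 nM flg22, and flg22 plus honeydew. The last shows whether honeydew reduces the signal, which could hide a real response.
- Read immediately, then every two to three minutes for four to six hours, using a clear seal to limit evaporation.

Luminol is cheaper and is the better buy if L-012 would swallow most of your money, though it may miss a weak response. Amplex Red is the choice if you only have a fluorescence reader, but light and leaf enzymes make it troublesome over long runs. Xylenol orange needs only absorbance readings, but each time point takes a separate sample, which would use more honeydew.

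L-012 gives relative ROS production rather than a peroxide concentration, so once you see a response, check that adding catalase removes it. Keep the stock frozen in small aliquots in the dark.

Start pooling honeydew now, collecting it on foil under infested leaves and freezing each day's harvest, because microbes grow in it quickly. Meanwhile, practise with flg22 until your pepper discs respond reliably, so that none of the honeydew goes on learning the assay.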